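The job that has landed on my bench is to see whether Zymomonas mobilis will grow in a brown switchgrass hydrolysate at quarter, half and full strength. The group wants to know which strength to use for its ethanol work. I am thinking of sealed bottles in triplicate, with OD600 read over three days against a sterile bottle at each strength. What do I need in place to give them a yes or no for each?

Before I call any flat bottle a failure, I must compare its supernatant with the blank's. OD at low density is roughly cell scattering plus dissolved color, and the sterile bottle only cancels the color if both liquids stay alike.

Clostridium thermocellum can lighten dilute-acid poplar hydrolysate medium enough to read below its blank. That rests on negative readings and noted fading, with no color measurement behind it. My organism and feedstock are different, so I will assume neither that the liquid fades nor that the blank matches.

Bottles with a strong rise are growing, and the ordinary blank will do for them. For flat ones, I will spin culture and blank samples away from air and promptly read both supernatants at 600 nm against water. If they match, I will accept the flat trace, since real inhibition is quite possible. A clearly negative trace tells me directly that the blank is wrong.

For a lighter supernatant or a negative trace, I will try subtracting the culture's own background. This is ordinary photometry, though untested for these cultures, and it needs a starting value, so I will collect readings from the outset.

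1. I will sample at time zero and every later point, keeping air out.
2. I will read the whole sample at 600 nm against water.
3. I will centrifuge it until clear and promptly read the supernatant against water at the same path length.
4. I will plot the whole-sample reading minus the supernatant reading over time.
5. I will do the same for each sterile bottle.
6. I will check apparent or borderline growth by cell counts, because pelleted precipitate would pass for cells.

I will recommend the strongest hydrolysate that gives either an obvious ordinary rise or a corrected rise backed by counts.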